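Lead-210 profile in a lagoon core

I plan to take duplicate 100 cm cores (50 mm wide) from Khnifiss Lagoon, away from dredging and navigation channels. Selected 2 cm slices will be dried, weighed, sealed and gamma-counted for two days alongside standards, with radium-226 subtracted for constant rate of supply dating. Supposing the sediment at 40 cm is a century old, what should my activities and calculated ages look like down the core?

I picture a lead-210 atom arriving from the air, sticking to a fine particle and settling. It stays bound through burial and drying, decaying with a 22.3-year half-life. Could tides, burrowers or irregular delivery spoil its record? Windblown sand would dilute it, but your model accommodates that while the lead supply stays steady, and yearly fluctuations largely average out within slices spanning about five years. Mixing over a few centimetres would only modestly shift the dates. Serious distortion needs erosion or mixing on the order of ten centimetres, which I wouldn't assume at a sheltered site, although a flat top or disagreement between cores would warn me.

Next I follow radon, whose daughters usually provide the radium measurement. Some escapes during drying, and after sealing it recovers with a 3.8-day half-life. Counting immediately could underestimate radium by roughly 10 to 20%, creating false excess lead throughout the core and making deep layers decades too young. You don't give a storage time, so I would make sure the sealed samples wait three to four weeks.

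Finally, by 40 cm only about one in 23 of the original excess atoms survives. On this arid coast, where fallout is probably low, that remainder may be within counting error. Omitting the undetected tail makes the deepest dates too old, so I would extrapolate it, and interpolate the uncounted slices using dry mass.

With roughly steady accumulation and little compaction, I expect excess activity to halve every 9 cm. At 10, 20, 30 and 40 cm it should be about 46%, 21%, 10% and 4.5% of the surface value, giving ages near 25, 50, 75 and 100 years, or 0.4 cm per year. The century date will be the least precise, and below roughly 40 to 50 cm total lead-210 should merge with radium-226, leaving deeper sediment undatable by this method.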